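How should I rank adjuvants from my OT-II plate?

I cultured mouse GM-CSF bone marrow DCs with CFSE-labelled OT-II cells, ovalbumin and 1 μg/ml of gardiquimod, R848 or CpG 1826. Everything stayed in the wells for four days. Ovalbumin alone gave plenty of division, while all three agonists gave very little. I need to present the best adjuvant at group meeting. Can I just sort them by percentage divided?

Best answer: That would mostly sort noise near the assay's floor. These agonists make your DCs release both nitric oxide and prostaglandin E2 (PGE2), which arrest and can kill T cells. An NO synthase inhibitor alone rescues little because PGE2 keeps acting.

Repeat vehicle and each agonist, with and without ovalbumin, in four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both drugs. On day four, collect CFSE profiles, live counts and the dead CD4 fraction. Measure supernatant nitrite by Griess assay and PGE2 by ELISA. Divide each response by ovalbumin alone in the matching arm, since the drugs lift that baseline too.

Then show your group two results. The double blockade estimates stimulation, while the solvent arm and its mediator levels show suppression. Don't simply crown the best rescued agonist, because one with milder suppression and less NO and PGE2 may expand T cells better in animals. Evidence for that link is thin, so check the order in immunised mice around day eleven.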